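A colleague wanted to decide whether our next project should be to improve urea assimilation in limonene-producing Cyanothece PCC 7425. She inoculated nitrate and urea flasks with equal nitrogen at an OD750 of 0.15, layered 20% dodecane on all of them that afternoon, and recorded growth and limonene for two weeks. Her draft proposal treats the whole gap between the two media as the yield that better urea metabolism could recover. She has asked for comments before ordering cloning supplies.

The gap cannot yet be assigned to metabolism. Giving every flask the same overlay looks fair, but dodecane hinders this strain in dilute urea cultures while largely sparing it on nitrate. Some of the missing limonene may therefore be recoverable just by adding the solvent later. Young cultures probably release little product, so protecting their growth matters more than trapping from the first day.

Before ordering, she should grow nine flasks per medium, with three overlaid at once, three at 72 hours and three left without solvent. Dividing each overlaid culture's growth by that of its solvent-free counterpart will measure the dodecane penalty. Comparing the solvent-free cultures across media will show how urea itself affects growth. If the penalty survives the delay, she should try a later overlay or more inoculum.

The proposal should then use each medium's best total limonene per litre of culture. A gap of about twofold or more will probably remain. Support for the three-day wait is slim and its mechanism is unknown, so she needs to measure how much it recovers.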